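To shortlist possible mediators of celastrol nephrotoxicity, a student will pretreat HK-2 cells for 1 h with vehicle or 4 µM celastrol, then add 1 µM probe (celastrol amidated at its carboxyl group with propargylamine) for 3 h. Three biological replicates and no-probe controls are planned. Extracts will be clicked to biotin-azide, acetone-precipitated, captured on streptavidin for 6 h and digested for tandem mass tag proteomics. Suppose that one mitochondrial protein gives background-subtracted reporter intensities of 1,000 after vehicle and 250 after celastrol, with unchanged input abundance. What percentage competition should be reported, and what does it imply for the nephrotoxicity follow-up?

The ratio measures competition provided that the two arms differ mainly in how much of the binding site celastrol occupies. Unchanged input argues against loss of the protein, which leaves two other differences to consider.

The first is recovery. Celastrol's quinone methide adds to cysteines reversibly, and the probe has no photocrosslinker, so some label may come off during precipitation and the 6 h capture. However, the species being recovered is the same probe adduct in both arms. With matched handling, it should suffer about the same fractional loss, which cancels in the ratio. Producing your result through loss alone would require fourfold poorer recovery in the competed arm, which is unlikely once precipitation has removed most free compound. Reversibility is more likely to make you miss other targets than to invent this one.

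The second does not cancel. Competed cells receive 5 µM total quinone methide against 1 µM, plus an extra hour of exposure. That can stress mitochondria and oxidise thiols, reducing labelling without changing abundance. To explain the whole result, though, stress would have to remove three quarters of this protein's available sites or probe access within four hours. That is possible for a very redox-sensitive cysteine, but direct competition is the simpler explanation with a preincubated fourfold excess. Check viability at harvest and whether other probe-enriched mitochondrial proteins fall similarly, since a uniform drop would suggest an organelle-wide effect.

Report 75% competition, calculated as 100 × (1 − 250/1,000), or a vehicle-to-competitor ratio of 4. The protein belongs on the shortlist as a candidate celastrol binder, although the figure is neither an exact occupancy nor evidence that binding causes injury. Next, confirm binding of unmodified celastrol to the purified protein, then test whether knockdown, overexpression or mutation of the reactive cysteine shifts celastrol toxicity in HK-2 cells before moving to kidney tissue.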